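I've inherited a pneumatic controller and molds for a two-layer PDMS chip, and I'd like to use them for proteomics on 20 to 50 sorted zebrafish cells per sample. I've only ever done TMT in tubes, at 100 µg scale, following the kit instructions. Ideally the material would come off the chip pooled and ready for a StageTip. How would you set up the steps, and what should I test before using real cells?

I'd use an addition-only workflow, with one sample per chamber and no cleanup until pooling. Skip reduction and alkylation, and measure your chamber volumes first so every addition fits, allowing about 2.7 times the labeling volume.

Wash cells in protein-free PBS, load and count them. Lyse in 0.1 to 0.2% dodecyl maltoside with 100 mM TEAB, pH 8.5, avoiding Tris and other primary amines until the quench. Add trypsin/Lys-C to about 10 to 20 ng/µL and digest at 37 °C for four hours to overnight. Keep the chip humidified and control lines filled with water, because nanoliters evaporate quickly through PDMS.

Add TMT to roughly 5 to 10 mM for an hour, since concentration matters more here than the kit's ratio. Deliver it freshly diluted in 10% acetonitrile with 100 mM TEAB, as neat acetonitrile escapes through PDMS. Quench with 200 mM Tris, pH 8, to about 50 mM for an hour with shaking, because the kit's hydroxylamine followed by formic acid can bubble and darken PDMS channels. Add an equal volume of 10% formic acid, and flush everything into one low-bind tube. Dilute below 3% acetonitrile and confirm pH below 3 before the StageTip.

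First use dye to test valve sealing, carryover and overnight volume loss, then run all the reagents, watching for bubbles. Next label 1 to 5 ng of standard digest per chamber, aiming for over 95% efficiency. Finally, run diluted lysate with blanks, aiming for CVs below 20%. If you use embryos, deyolk them, or vitellogenin will dominate.

If the molds don't allow separate tag delivery, sort into a low-bind 384-well plate and use the same chemistry in 1 to 2 µL. Hydroxylamine is fine there.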